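Read hastily, a dark stain on a biotin-tagged brain section says that the tags are used up: avidin has bound them, so they can no longer serve to capture proteins. In fact, sections stained with Deep Space Black give much the same protein profiles as unstained ones. Hot detergent probably unfolds the avidin while the covalently bound biotin stays put.

More generally, a securely held label can remain readable after steps that seem certain to spoil it.

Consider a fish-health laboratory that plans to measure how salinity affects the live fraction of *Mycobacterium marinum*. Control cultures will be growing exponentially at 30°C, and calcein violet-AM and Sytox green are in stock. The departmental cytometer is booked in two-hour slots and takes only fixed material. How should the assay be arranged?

Once more, a label must pass through a treatment presumed to spoil it, although its fate may differ from the specimen's. Fixation stands where the colour stain stood, and calcein replaces biotin. Presuming failure would cost the laboratory a rapid assay, or persuade it that controls reading 60–70% are normal. Calcein is enclosed rather than bonded, however, so the comparison only justifies a trial.

Better encouragement comes from *M. tuberculosis* H37Rv, in which calcein loads well and both stains persist through formaldehyde, for unknown reasons. Exponential cultures read about 90–95% calcein-only and 0–5% Sytox-only, while ageing ones drift towards 60% as cells turn double-positive.

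Whether *M. marinum* does likewise needs checking. Stain healthy cells for an hour in darkness at their growth temperature, pellet at 2,900 × g for two minutes, and fix in 4% formaldehyde for 30 minutes, confirming inactivation. Enclose the stained live cluster in a polygon. Adopt the method if that baseline is high and mixtures containing 0, 25, 50, 75 and 100% heat-killed cells read correctly.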